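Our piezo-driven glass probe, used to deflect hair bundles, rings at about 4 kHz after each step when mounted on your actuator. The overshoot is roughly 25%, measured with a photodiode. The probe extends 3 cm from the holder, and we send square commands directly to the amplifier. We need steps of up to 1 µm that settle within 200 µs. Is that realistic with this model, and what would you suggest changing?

Settling within 200 µs is unlikely with the present setup, but may be achievable with a shorter probe and a shaped command. I can't confirm it for your actuator without the model number and amplifier specifications. At 4 kHz, one cycle takes 250 µs, so you need to raise the resonance or avoid exciting it.

I'd work in this order:

1. Shorten the probe to about 1 cm or less and clamp it rigidly. Flexing glass is the likeliest source, and its resonant frequency scales roughly with the inverse square of free length. If the ringing frequency rises, you've found the cause.
2. If it stays near 4 kHz, suspect the holder or mount. Lighten the holder and bolt the actuator to a short, massive support. Measuring motion at the holder with the glass removed will help confirm this. Aim for a loaded resonance above 10 kHz.
3. Filter the command with an eight-pole Bessel low-pass, starting at about half the new resonant frequency. A 5 kHz cutoff gives a 10 to 90% rise time of roughly 70 µs. Filtering enough to suppress your current 4 kHz ringing would be too slow.
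4. Check the amplifier current, which must exceed capacitance times voltage step divided by rise time. For example, 1 µF driven through 10 V in 50 µs needs 0.2 A. If large steps rise more slowly than small ones, the amplifier is probably limiting.

If you need the long probe, split each command into two steps separated by half the ringing period, about 125 µs. With 25% overshoot, start with 80% followed by 20%, then tune using the photodiode. This can cancel a single resonance within your time limit. If neither approach works, you need a stiffer, directly driven stack actuator.

Do the final calibration at the tip, in saline at working depth, because immersion changes both damping and resonance. Recheck whenever you replace the probe.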